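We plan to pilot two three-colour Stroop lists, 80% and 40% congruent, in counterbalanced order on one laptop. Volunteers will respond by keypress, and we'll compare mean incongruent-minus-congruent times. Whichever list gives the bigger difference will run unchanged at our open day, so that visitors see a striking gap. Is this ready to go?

Keyboard lag is the usual concern, but one laptop's average delay cancels in your subtraction.

You are comparing scores with more than one ingredient, which misleads when a single ingredient gets the credit. In super-resolution imaging, a protein's scarcity probably lowers its correlation with a marker, mimicking separation. In Stroop lists, a word retrieves its most recent response, even several trials later, and helpful matches enlarge the mostly congruent list's effect. This can imitate control despite previous-trial adjustment. Evidence varies across labs, so anyone claiming control should check it.

You only want the bigger gap, though. Any retrieval benefit will be there on the open day too, and counts towards your goal. Go ahead, compare the unadjusted differences, and use the list that wins.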